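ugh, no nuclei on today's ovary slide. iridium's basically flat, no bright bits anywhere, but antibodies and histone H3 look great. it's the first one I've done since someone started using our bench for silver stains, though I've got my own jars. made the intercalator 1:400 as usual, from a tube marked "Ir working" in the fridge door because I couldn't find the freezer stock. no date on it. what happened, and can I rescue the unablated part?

Most likely "Ir working" was already diluted, so another 1:400 left almost nothing. It may also have deteriorated in the fridge. Silver is unlikely with your own jars and good antibody staining.

The unablated part should be rescuable:

- Check that 191 and 193 were acquired properly, and ask the tube's owner what's in it.
- Get known stock, rewet the slide in PBS for five minutes, and stain at your usual 1:400 for 30 minutes at room temperature. Don't repeat retrieval.
- Rinse briefly in ultrapure water, air dry and test a small region, checking that antibody signal has held up.

You can also segment on histone H3, which saves today's data and avoids rewetting a precious slide.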